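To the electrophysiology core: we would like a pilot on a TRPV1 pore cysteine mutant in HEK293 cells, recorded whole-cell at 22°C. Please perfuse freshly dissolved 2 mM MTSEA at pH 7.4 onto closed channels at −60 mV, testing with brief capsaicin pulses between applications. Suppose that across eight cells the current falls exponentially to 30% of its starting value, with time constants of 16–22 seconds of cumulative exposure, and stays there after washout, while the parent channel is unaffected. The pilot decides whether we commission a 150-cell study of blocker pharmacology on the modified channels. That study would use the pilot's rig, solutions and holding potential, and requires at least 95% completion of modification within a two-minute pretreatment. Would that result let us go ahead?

Reaching 95% completion takes three time constants, which is 66 seconds for your slowest cell. Two minutes would give about 99.6%, and any time constant up to 40 seconds would pass. The margin is good, provided the falling current really tracks modification.

Desensitisation or rundown could also give a lasting decline over repeated capsaicin pulses. However, the parent channel is unaffected under the same protocol, which argues against both and against effects on native cysteines. The mutation would have to introduce its own desensitisation, and nothing here points to that. Reversible block by charged MTSEA would disappear on washout, whereas this effect stays.

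Does the remaining 30% mean that modification is only 70% complete? Current reflects conductance and open probability as well as channel number, and a small charged adduct can readily leave a pore partly conducting. With reagent continually supplied, accessible unmodified channels would keep reacting, so the current would not level off. A protected population or leak would have to make up the same fraction in eight different cells, and leak does not respond to capsaicin. Reduced current through modified channels is much the best reading, although it does not prove that all four cysteines in each channel have reacted.

The test pulses could flatter the rate if opening exposed the cysteine, but reagent is applied between them, to closed channels, so cumulative exposure should carry over to a continuous pretreatment. MTSEA can cross membranes and react from inside, which matters for locating the residue but little for reaching the endpoint with the same solutions. Voltage and perfusion are unchanged too. Hydrolysis typically takes ten minutes or more to halve the reagent, so it costs little over two minutes, but a reservoir left standing through a long recording day could use up your margin.

Yes, I would go ahead on that result with high confidence, keeping the MTSEA freshly dissolved for each cell.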